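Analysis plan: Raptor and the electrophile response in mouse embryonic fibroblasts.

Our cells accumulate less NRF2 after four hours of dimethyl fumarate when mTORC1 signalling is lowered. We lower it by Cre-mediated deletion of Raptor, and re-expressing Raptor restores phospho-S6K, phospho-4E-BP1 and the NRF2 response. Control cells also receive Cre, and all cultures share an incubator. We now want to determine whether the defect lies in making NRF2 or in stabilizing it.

The loss of mTORC1 activity here is genetic and is reversed by restoring the gene. Attribution becomes doubtful when it depends on PP242 alone, which can suppress NRF2 induction in HEK293T cells although Torin1, rapamycin and starvation do not. That probably off-target behaviour is not seen consistently across labs, and anyone relying on the drug should test for it. Our design uses no kinase inhibitor, and the rescue links the phenotype to Raptor, so we will proceed directly to mechanism.

Control, deleted and rescued cells will receive solvent or 10 μM MG-132 for three hours. We will normalize NRF2 to total protein, subtract the solvent value from the MG-132 value within each replicate, and compare these increments directly between genotypes.

An unchanged increment will argue against impaired synthesis and direct attention to stabilization by dimethyl fumarate. A smaller increment that recovers on rescue will be consistent with reduced production, and we will then measure NRF2 mRNA and translation. Conclusions will apply to sustained Raptor loss in these fibroblasts.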